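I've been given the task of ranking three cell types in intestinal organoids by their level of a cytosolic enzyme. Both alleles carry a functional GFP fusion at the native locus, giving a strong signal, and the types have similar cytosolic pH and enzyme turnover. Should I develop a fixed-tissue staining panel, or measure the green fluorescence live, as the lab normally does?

Inferring amounts from brightness across cell types makes me pause. With immunostaining, correct labelling can coexist with a misleading order: two specific parvalbumin antibodies can show the same large retinal neurons as dim or bright. Whatever the unknown cause, that discrepancy concerns how antibodies report their target, and it's why a stained ranking needs independent confirmation.

Live imaging here involves no antibody and no fixation. Each enzyme molecule carries its own fluorophore, so there's no epitope to reach. Nor is this a Cre reporter running from a separate promoter. Staining would introduce the very step that I'd then have to verify.

I'll measure live as usual, at matched depth and below saturation, and compare background-subtracted mean cytosolic intensities across independent cultures.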